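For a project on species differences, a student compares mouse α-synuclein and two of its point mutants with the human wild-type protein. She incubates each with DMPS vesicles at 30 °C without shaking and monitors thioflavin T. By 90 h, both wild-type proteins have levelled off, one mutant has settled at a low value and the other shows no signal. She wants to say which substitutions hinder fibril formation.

**1. What can she conclude so far?**

She can compare early behaviour only. Slow human variants on DMPS can show nothing, or rest between rises, for 200–300 h and later give 50 or more times the wild-type fluorescence. Her mutants might likewise move from last place to first.

**2. How should she set up the next plate?**

She should seal it, plan for 600 h and read every protein for 400 h at the very least. The gain should place the human wild-type plateau beneath 1% of the measurable range, leaving room for a large late signal. Human timings may not transfer to mouse protein, so this plate is a pilot, and the last transition of her slowest mutant determines how long future runs last.

**3. What should she measure besides fluorescence, and why?**

She needs a baseline circular dichroism spectrum, followed by spectra and electron micrographs from extra wells at 200, 400 and 600 h. Structure can evolve during a flat stretch of the curve. A delayed rise is credible when it brings more β-sheet and visible fibrils, and recurs with a new protein batch.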